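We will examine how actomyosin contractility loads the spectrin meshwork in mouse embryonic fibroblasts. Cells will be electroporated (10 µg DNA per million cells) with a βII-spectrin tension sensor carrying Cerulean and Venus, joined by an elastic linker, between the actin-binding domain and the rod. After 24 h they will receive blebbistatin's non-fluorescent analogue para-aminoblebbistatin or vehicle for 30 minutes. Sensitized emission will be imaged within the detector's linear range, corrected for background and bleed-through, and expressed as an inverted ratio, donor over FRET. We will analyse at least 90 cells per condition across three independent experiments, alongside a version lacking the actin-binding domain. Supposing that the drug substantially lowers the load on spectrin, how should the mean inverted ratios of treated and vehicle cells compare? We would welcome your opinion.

Let's start with the spring. Load on spectrin stretches the linker, separates Cerulean from Venus and reduces transfer. If we remove load, the pair moves closer, so donor emission falls and sensitized emission rises.

Now, electroporation gives us very uneven expression. Could the ratio be reporting that? Each molecule carries one donor and one acceptor, so abundance cancels in a background-corrected ratio within the linear range. Crowding could add transfer between molecules, and excess sensor might remain unincorporated and unloaded. However, both groups come from the same kind of transfection, and 30 minutes of drug will barely change expression. To reverse a substantial response, we would need a large, systematic expression difference between groups. We are much more likely to get scatter and some dilution of the effect, which we can see by plotting the ratio against directly excited Venus.

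Next, what else do our additions do? Ordinary blebbistatin would be troublesome, because it fluoresces in the cyan channel and is phototoxic under blue light. The para-amino analogue largely removes both problems. It still absorbs blue light, but at tens of micromolar across a few micrometres of cell, the loss is roughly a hundredth of a percent. Attenuated excitation would also dim both channels together. The solvent is matched by the vehicle, the cells have had a day to recover from the pulse, and neither should selectively alter Venus in the treated group. The construct lacking the actin-binding domain gives us a check on any such force-independent shift.

So we should expect a lower mean inverted ratio in treated cells than in vehicle cells. It should move towards that of the construct lacking the actin-binding domain, which should be low and essentially unaffected by the drug. The decrease may be modest, since only the sensors that were bearing load can relax.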